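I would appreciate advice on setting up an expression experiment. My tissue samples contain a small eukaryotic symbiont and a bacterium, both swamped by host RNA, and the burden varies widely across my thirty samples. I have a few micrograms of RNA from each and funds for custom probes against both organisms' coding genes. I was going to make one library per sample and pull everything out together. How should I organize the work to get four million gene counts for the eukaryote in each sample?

Make two aliquots of every RNA sample before library preparation. Use poly(A) selection on the one for eukaryotic capture, and leave the one for bacterial capture as total RNA. You have enough material to avoid sharing a library. The exception is if your eukaryotic transcripts of interest lack tails, since selection would discard them.

The reason is that coding probes may not rid a eukaryotic library of rRNA, even when the bacterium comes out about 90% coding. From total RNA, expect heavy multimapping and only 20-30% of the eukaryote's mapped reads to be usable, against about half after selection. Low-burden samples and weakly expressed genes suffer most.

Next, design the probes from the exact annotation you will count against, as genes without probes are mostly lost. Screen them against target and host rRNA, and leave any supposed coding gene overlapping rRNA out of your counts. The source of the carryover is uncertain, so do not rely on screening to remove it.

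Then work out depth:

Reads = desired coding counts / (target-mapped fraction × coding fraction).

Take 0.9 as the bacterial coding fraction. For the eukaryote, take 0.45-0.55 with selection or 0.2-0.3 without, choosing the bottom of the range when it is scarce. If half your reads mapped to it, you would need 4 million / (0.5 × 0.45), or about 18 million, plus extra for duplicates. Total RNA could require roughly two to six times as many.

These figures are thinly supported and other groups' results are mixed, so run your lowest-burden sample before committing. Map it to a combined reference of all three organisms and record the target-mapped, coding, multimapping and rRNA fractions. Do not discard multimappers, or you will miss repeated rRNA loci. Update the depth from those values. If you tried total RNA and rRNA dominates, consider remaking it with selection.

Finally, subsample the full run to verify that additional reads reveal few new genes.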